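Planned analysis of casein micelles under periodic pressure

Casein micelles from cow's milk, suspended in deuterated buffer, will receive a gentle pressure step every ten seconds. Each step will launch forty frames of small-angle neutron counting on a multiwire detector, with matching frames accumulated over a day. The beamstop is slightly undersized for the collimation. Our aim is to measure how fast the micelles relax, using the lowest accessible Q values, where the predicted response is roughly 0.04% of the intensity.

The sensitivity of a multiwire detector can oscillate in time with its framing, by an amount similar to our predicted response. The phase can differ between rows, so uniform illumination hides much of it. Leaked beam, however, lights only a few wires and carries their oscillation into low Q. Removing the cycle mean leaves this intact, as does subtracting a static buffer curve.

We will therefore reduce the leak and record buffer alone under identical pressure cycling, triggering, framing, geometry and beamstop placement, with similar statistics. After common scaling, the quantity fitted for frame k will be

D(Q,k) = [I(Q,k) − ⟨I(Q)⟩]casein − [I(Q,k) − ⟨I(Q)⟩]buffer,

where ⟨I⟩ is each run's cycle mean. Leaked beam will not serve as a frame normalizer, since its apparent transmission change may be electronic.

The effect is documented for only one detector, and the subtraction assumes stability between runs. We will inspect the buffer for row-dependent phases and also fit the casein data alone with a smooth background in Q and time. Differences between the two relaxation times will enter our systematic error.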